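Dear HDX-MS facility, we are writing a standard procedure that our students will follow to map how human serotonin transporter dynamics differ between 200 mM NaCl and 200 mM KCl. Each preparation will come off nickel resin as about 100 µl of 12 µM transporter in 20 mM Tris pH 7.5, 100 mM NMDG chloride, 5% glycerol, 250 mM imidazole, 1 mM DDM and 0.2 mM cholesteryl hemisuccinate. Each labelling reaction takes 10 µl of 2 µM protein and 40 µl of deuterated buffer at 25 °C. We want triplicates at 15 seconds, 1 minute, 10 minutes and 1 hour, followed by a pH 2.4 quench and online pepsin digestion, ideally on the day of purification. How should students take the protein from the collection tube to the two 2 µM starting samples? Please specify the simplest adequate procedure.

Each condition needs twelve reactions of 10 µl, so 120 µl at 2 µM, which is only 20 µl of eluate. The tempting route is a sixfold dilution into salt buffer, so I need to see what that carries along.

NMDG would fall to about 17 mM, then 3 mM during labelling. It is a standard inert sodium substitute, so I can accept that. Tris, glycerol, DDM and cholesteryl hemisuccinate can all be matched between conditions, and the shortfall in salt is fixed by using 240 mM diluent.

Imidazole would remain at about 42 mM during equilibration and 8 mM during labelling. It consumes acid, but I could titrate the quench for that. However, with a pKa near 7, roughly a quarter is protonated, leaving millimolar amounts of a small aromatic cation beside a transporter built to bind an aromatic amine. I don't know that it binds, but even weak occupancy could shift the conformational equilibrium, and differently in sodium and potassium. Equal imidazole in both tubes therefore need not cancel, and the uptake curves would not reveal the problem.

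Removing it is cheap. Dialysis would use up the day, and repeated concentration would accumulate detergent and risk aggregation, but spin desalting takes minutes. Half the eluate gives 300 µl at 2 µM with full recovery, so even 50% recovery is enough.

I am confident that one desalting step is adequate. Students should split the eluate into two 50 µl portions and pass each through a cold 0.5 ml spin desalting column, equilibrated with four washes of 20 mM Tris pH 7.5, 5% glycerol, 1 mM DDM, 0.2 mM cholesteryl hemisuccinate and either 200 mM NaCl or 200 mM KCl. They should then measure A280, dilute to 2 µM in the same buffer, and equilibrate for 30 minutes at 25 °C before labelling.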